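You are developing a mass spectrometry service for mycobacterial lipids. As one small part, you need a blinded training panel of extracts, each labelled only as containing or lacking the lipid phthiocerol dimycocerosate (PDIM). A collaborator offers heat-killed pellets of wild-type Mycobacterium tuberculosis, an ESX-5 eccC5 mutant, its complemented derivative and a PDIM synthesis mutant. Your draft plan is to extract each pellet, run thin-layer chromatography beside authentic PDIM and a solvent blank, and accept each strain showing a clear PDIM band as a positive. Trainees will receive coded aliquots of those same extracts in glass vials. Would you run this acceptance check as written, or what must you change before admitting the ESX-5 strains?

The label I need is a statement about what is in each vial. PDIM production is readily lost during laboratory passage, so an eccC5 mutant or its complemented derivative could lack it for reasons unrelated to ESX-5, and even the wild type is not guaranteed. That would matter if I assigned labels from genotype or attributed a lipid difference to secretion. Here I am examining the very extract the trainees will receive, and a strain that has lost PDIM simply fails to qualify as a positive.

Sensitivity also works in my favour. A clear band on a stained plate represents something like a microgram of lipid, while mass spectrometry should need only nanograms. Anything passing the plate therefore has perhaps a hundredfold to a thousandfold margin. A mixed culture with some nonproducers would give less PDIM, but a visible band would still make the positive label true. The reverse inference is weaker, since a blank lane can hide traces, but my rule only admits positives, and the synthesis mutant provides a negative with a genetic basis.

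Could another lipid impersonate the band? Triacylglycerols and other apolar lipids are plentiful, but ordinary PDIM solvent systems resolve them. The authentic standard marks the right position, the synthesis mutant shows what the bacterial background looks like there, and the solvent blank reveals reagent contamination. Those comparisons are already in my plan.

Handling seems equally unlikely to change the answer. PDIM is a robust wax that tolerates heat killing, and any extraction losses occur before I inspect it. Glass avoids leached plasticisers, and aliquoting the tested extract leaves no further growth step during which the phenotype could drift.

I would run the acceptance check as written and admit each ESX-5 strain as a positive if its extract shows a clear PDIM band. I am confident that this supports the simple label the training panel needs.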